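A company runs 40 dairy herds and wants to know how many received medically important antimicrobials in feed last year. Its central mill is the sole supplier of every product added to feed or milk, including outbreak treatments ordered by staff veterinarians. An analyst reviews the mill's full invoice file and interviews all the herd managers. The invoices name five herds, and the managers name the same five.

A drug appears in mill records only if it passes through the mill.

1. When can matching invoices and interviews undercount herds?

They can do so when veterinarians sell premixes directly and producers omit those treatments. Veterinary prescriptions and sales are then needed to complete the count.

2. Could that happen in this company?

No. Even the outbreak treatments come from the central mill, so they are invoiced whether or not a manager remembers them.

3. What should the analyst report?

The analyst should report five of 40 herds, or 12.5%, based on invoices and confirmed by interviews.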